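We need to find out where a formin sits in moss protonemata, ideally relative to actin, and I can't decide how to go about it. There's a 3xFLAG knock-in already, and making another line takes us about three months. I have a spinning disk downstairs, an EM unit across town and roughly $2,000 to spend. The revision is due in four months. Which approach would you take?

I'd immunostain the FLAG knock-in and use the spinning disk. It fits your budget and deadline, whereas immunogold could consume both.

Start with week-old protonemata, fixed for 30 to 60 minutes in 3 to 4% formaldehyde in PIPES/EGTA/magnesium buffer. Pretreating with the crosslinker MBS (400 µM for 20 minutes, then 200 µM in the fixative) helps preserve actin and may keep detergent from washing out the formin. That benefit is uncertain in moss, so pilot with and without it. Digest walls briefly with Driselase, permeabilize with 0.1% Triton, and use anti-FLAG M2 at about 1:500 overnight. Add fluorescent phalloidin with the secondary, avoiding methanol, which ruins its binding. Run untagged wild type alongside.

Also start an mNeonGreen knock-in now, ideally in a red Lifeact background, because tip actin fixes poorly and the formin may be scarce. If staining is faint after three weeks, try tyramide amplification while that line grows.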